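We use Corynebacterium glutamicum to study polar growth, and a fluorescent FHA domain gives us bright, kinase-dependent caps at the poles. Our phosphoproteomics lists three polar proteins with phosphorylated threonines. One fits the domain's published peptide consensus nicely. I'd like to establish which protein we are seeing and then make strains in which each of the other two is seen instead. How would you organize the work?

A polar cap arises from all the sensor bound there, so each protein's contribution depends on how much accessible phosphothreonine it offers and how well the whole protein holds the domain. A peptide consensus captures only part of that. Moving the motif may therefore leave the original recruiter working and give the recipient nothing.

1. Change each candidate threonine to alanine and measure polar relative to cytoplasmic fluorescence. Check cell shape in your imaging medium, since defects can depend on it. Losing the main recruiter need not uncover another.

2. Image several FHA domains with different peptide preferences. If all depend on one protein, suspect that its site dominates through abundance, exposure or slow dephosphorylation.

3. Exchange positions −2 to +3 around the threonine between the recruiter and another candidate. Confirm that both chimeras are phosphorylated, and read the outcome as a test of how much the motif contributes.

4. Give most of your effort to contacts elsewhere. Model the domain with each entire phosphorylated protein in AlphaFold3. Non-recruiters can dock just as confidently, so compare interfaces and predicted aligned errors, seeking contacts peculiar to the recruiter, even outside the domain's usual binding loops.

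5. Alter about two contact residues in the substrate, in the sensor, and in both. A non-recruiting FHA homolog can provide replacement loop residues. Dimmer caps from either side support the contact, and the combination may be dimmer still. Verify unchanged phosphorylation and sensor abundance, and inspect for bright aggregates, which can imitate lost binding.

6. To redirect the sensor, screen other domains or graft the second surface along with the motif, in cells lacking the original site. Require dependence on the kinase and the new threonine, then restore the original site and retest if you need it.

Both redirection routes are unproven. This reasoning rests on limited streptococcal imaging and predictions, without affinities, so let your own mutants decide whether it carries over.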